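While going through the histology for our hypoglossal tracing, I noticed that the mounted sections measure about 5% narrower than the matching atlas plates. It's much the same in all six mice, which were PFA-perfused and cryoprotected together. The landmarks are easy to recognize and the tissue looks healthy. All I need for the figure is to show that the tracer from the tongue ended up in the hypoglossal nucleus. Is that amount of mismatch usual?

Yes, 5% is entirely usual. Fixation, sucrose and mounting all change tissue dimensions a little, and the atlas is itself only one reference. A similar difference across six brains processed together is what you'd expect, and it needs no correction.

Match the plates by landmarks such as the central canal, fourth ventricle and area postrema, and outline the hypoglossal nucleus on your own image. Add a scale bar and the approximate bregma level, and go ahead with the figure.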